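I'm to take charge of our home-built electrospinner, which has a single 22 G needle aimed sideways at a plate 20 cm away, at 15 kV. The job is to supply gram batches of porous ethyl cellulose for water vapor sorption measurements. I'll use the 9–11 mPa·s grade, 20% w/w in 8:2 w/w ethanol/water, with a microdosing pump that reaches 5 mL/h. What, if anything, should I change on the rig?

That pump tops out far below the rate I need. Slow feed gives solid fibers, and a modest upgrade would land me at 10–30 mL/h, where the jet can falter. At 150 mL/h, this mixture jets steadily in brief runs, making about 4 g of porous, though thicker and somewhat weaker, fiber in ten minutes. The needle must move too, since pores barely start forming with sideways spinning. I'll borrow a pump that won't stall, aim the needle down inside the hood, and test 150 mL/h for ten minutes, checking the dried mat by microscope.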